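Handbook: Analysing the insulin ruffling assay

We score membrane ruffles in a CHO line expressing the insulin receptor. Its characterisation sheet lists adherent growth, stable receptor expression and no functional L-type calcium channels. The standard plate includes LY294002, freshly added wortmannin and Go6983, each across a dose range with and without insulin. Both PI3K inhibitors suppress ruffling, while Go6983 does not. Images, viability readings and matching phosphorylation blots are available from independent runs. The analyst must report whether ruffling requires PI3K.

The line has no functional L-type calcium channels, which removes a familiar concern about this panel. In cells that carry them, LY294002 and Go6983 can both reportedly affect the channels, making one effect on shape look like evidence for kinases. That cannot happen here, so nifedipine, diltiazem and channel knockdown are unnecessary. The plate already includes two chemically unrelated PI3K inhibitors. Proceed with the standard analysis.

1. Check the vehicle wells in each run. Insulin must clearly increase ruffling, because inhibition cannot be measured without a response to inhibit.

2. Review viability and attachment at each dose. Exclude conditions that damage the cells, since dying or detaching cells stop ruffling whatever the pathway.

3. Score coded images using one definition of a ruffle. Record the fraction of ruffling cells in each well. Coding keeps expectations from deciding borderline calls.

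4. Subtract the matching fraction without insulin from the fraction with insulin. Divide this difference by the corresponding vehicle difference to obtain the response remaining. This accounts for any effect of a drug on resting cells.

5. Plot the response remaining beside phospho-Akt, normalised to total Akt, for both PI3K inhibitors. The two readouts should decline over broadly similar doses, which ties loss of ruffling to loss of pathway activity.

6. Summarise across independent runs and show their spread. Cells in one well share a treatment history and do not count as separate replicates.

7. Check the PKC substrate blot before describing ruffling as insensitive to Go6983, because an inactive stock would also leave ruffles intact.

8. Once these routine checks pass, report that insulin-induced ruffling requires PI3K activity in this line. Name both inhibitors and their concentrations, since their agreement supports the conclusion. Leave the isoform unspecified, because both compounds inhibit several PI3Ks.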